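Lignin bearing only a few attachment groups can take up nearly all the enzyme offered to it, yet show very little activity. Probably the water-repelling backbone adsorbs protein without help from those groups and inactivates what it catches.

The plastic film on a microscopy grid is no bystander either. Even after blocking on ice, it can hold microtubules when warmed, so that they touch specimen particles by chance. Both materials are meant merely to carry something, and both bind on their own account.

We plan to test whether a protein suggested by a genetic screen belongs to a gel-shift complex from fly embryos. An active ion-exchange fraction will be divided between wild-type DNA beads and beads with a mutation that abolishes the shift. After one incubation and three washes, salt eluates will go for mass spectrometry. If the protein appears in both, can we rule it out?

That inference assumes that a carrier lacking the intended site cannot hold the target. But numerous feeble contacts add up on any extensive surface. Mutant beads keep their DNA backbone and matrix, much as sparsely modified lignin keeps its own backbone, and some real factor sticks there. Meanwhile, irrelevant proteins accumulate like microtubules on film. Presence in both eluates therefore fits either a subunit or a contaminant, and you could reject a true component.

Because a single pass buries the factor and leaks it into the control, use two crossed rounds to preclear both samples and deplete the control. Experience is limited to one factor, so keep the checks.

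1. Split the fraction equally, at gel-shift salt with titrated poly(dI-dC).
2. Incubate the experimental half with mutant beads and the control half with matched wild-type beads, cold, for about an hour.
3. Confirm that the experimental supernatant stays active and the control loses most activity.
4. Incubate the experimental supernatant with fresh wild-type beads, and the control supernatant with fresh mutant beads.
5. Wash identically and elute in salt steps, reaching 1 M KCl if necessary.
6. Compare the candidate's spectral counts and distinct peptides in the active fraction and its matching control.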